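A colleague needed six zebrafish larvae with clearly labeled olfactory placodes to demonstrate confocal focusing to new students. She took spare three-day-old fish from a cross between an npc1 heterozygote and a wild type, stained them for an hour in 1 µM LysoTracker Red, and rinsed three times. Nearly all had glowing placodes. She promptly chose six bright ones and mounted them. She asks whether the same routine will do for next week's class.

The routine is suitable as it stands. Choosing bright larvae promptly causes trouble when the aim is to find homozygous npc1 mutants among the offspring of two carriers. At this age, every genotype takes up the dye, and homozygotes have only a slight initial edge. That job calls for about two hours in dye-free water, after which the larvae with lingering placode fluorescence are kept.

Her cross had a wild-type parent, so it contains only heterozygotes and wild types. There are no homozygotes to uncover, and she drew no conclusion about genotype. Labeling in nearly every fish is just what a successful fresh stain should give. Waiting would simply drain away the signal that the students need to focus on.

Next week she should again stain in the dark, rinse, anesthetize in 0.16 mg/ml tricaine and mount six healthy, well-labeled larvae without delay. Finishing shortly before class and keeping the mounts covered will give the students a clear view of the paired placodes in front of the eyes.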